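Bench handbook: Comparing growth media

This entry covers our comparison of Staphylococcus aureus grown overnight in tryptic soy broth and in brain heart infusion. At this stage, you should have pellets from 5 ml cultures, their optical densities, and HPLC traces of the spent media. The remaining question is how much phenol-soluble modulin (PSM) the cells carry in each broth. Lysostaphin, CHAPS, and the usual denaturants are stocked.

1. Leave the cells unbroken. Lysostaphin treatment before CHAPS releases more protein but yields less PSM than CHAPS alone. Adsorption to liberated proteins or lipids is the suspected, untested cause.
2. Vortex each pellet for 10 minutes in 300 µl of 2% CHAPS to release surface peptide.
3. Centrifuge for 5 minutes at 20,000g to remove cells, keeping the liquid for HPLC preparation.
4. Check breakage by SDS-PAGE. At equal cell equivalents, the wash should show fewer bands than a lysate.
5. Record "extractable surface PSM." A cleared lysate cannot supply a total, because it misses peptide.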